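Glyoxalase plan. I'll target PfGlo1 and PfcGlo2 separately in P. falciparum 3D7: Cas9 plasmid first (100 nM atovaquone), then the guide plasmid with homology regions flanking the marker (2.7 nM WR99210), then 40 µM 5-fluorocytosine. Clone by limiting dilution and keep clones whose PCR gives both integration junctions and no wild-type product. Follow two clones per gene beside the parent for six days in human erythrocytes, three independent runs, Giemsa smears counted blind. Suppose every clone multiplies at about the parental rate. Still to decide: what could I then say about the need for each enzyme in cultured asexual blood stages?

Your result depends first on whether the clones really lack the gene. A duplication during editing could preserve a working copy alongside correct integration junctions, and selection would favour it if the enzyme were essential. However, blood stages are haploid, so a retained copy would be present at about one per genome, as in the parent. Even 10 ng of parasite DNA holds roughly 400,000 genomes, far above the PCR detection limit. Provided your wild-type reaction amplifies the parent and has a primer within the disrupted coding region, a working copy would have to lose a primer site while keeping its function. That is unlikely, especially for both genes.

The growth assay also has limits. Six days is about three cycles, and at roughly five- to eightfold per cycle you get 100- to 500-fold expansion. Start near 0.01% parasitaemia or dilute as you go, since saturation could make unequal lines look alike. A halving of multiplication per cycle would leave an obvious eightfold gap, whereas a 5% cost would leave only about 14%, which smears could miss. Inherited enzyme cannot explain normal growth, because weeks of selection and cloning dilute it many millionfold.

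Finally, infected cells consume glucose tens of times faster than uninfected ones, so methylglyoxal must still be dealt with. The erythrocyte's own glyoxalases, export or other parasite enzymes, including the apicoplast Glo2, could carry that load. Such compensation would explain why an enzyme is dispensable without undermining the finding.

You could say that PfGlo1 and PfcGlo2 are each individually dispensable for asexual blood-stage growth of 3D7 in normal human erythrocytes under your culture conditions, with no large growth cost. That leaves open small fitness effects, the loss of both together, the need for glyoxalase activity in the host–parasite unit, and requirements in other stages or under stress.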